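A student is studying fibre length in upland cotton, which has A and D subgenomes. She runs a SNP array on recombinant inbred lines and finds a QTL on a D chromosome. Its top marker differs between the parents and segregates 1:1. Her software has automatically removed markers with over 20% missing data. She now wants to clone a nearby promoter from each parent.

Question 1: Does the top marker prove that both parents have the D region?

No. If one has lost it, the probe may read the A homoeologue as an alternative allele. That signal would still segregate evenly and locate the QTL, although one parent has no D promoter to clone.

Question 2: Which existing data should she inspect?

She should put the removed markers back in chromosome order. Consecutive failures confined to one parent and the same half of the lines suggest a missing segment, even if occasional markers within it work. She can then compare fibre length between lines with and without the block. Dispersed failures more likely reflect DNA quality or probe mismatches.

Question 3: What bench test should precede cloning?

She should amplify A and D together across bases that distinguish them, then Sanger sequence each parent's product. Two peaks at those sites support both copies, whereas A alone suggests D loss. Evidence for this marker behaviour is narrow and comes from oilseed rape, so her cotton needs its own test.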